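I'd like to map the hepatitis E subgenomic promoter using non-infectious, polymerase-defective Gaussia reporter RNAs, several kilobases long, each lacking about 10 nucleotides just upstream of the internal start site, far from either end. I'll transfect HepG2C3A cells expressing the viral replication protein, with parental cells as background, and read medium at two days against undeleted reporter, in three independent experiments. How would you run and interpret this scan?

The signal begins as capped reporter RNA, some of which escapes degradation and reaches the cytoplasm. Replication protein supplied by the cell copies it into a negative strand, then transcribes the subgenomic message, whose luciferase product is secreted and accumulates stably.

Losses could first occur during RNA preparation or delivery. However, removing ten internal nucleotides from several kilobases leaves the cap and tail unchanged and is unlikely to alter uptake or stability severalfold. Input RNA might also give some luciferase directly, but the downstream reporter is poorly translated, and parental cells measure that contribution.

A deletion could instead impair negative-strand synthesis. Internal structures can contribute to replication, but the terminal signals remain intact, and the position makes subgenomic initiation the likelier target. Any disruption of the overlapping ORF1 sequence matters little because functional protein is supplied separately.

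The scan should therefore work as planned. Prepare capped RNAs in parallel, check their integrity, and transfect equal amounts into both lines, including undeleted reporter each time. Wash off the input, keep medium volumes constant, and read at two days within the assay's linear range. Subtract each construct's parental signal and express the remainder relative to undeleted reporter, which must sit well above background. Adjacent deletions causing large losses mark the required promoter region at roughly ten-nucleotide resolution, while tolerated deletions mark individually dispensable sequence. Substitutions within the hits can then separate sequence from spacing requirements, and strand-specific RNA measurements can confirm the affected step.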